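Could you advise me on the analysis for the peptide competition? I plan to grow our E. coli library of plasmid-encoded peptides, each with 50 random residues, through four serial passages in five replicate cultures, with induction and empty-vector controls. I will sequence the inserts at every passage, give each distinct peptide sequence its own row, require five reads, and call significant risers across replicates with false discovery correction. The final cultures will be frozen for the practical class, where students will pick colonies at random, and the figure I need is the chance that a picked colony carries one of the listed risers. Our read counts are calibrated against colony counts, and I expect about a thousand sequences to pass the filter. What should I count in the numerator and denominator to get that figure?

A student picks a cell that has grown into a colony, so each peptide matters in proportion to its abundance in the final culture. Dividing the number of risers by your thousand or so rows would give the chance of drawing a riser from a list of names. If fifty risers had taken over four fifths of the culture, that calculation would say five percent when the students would find about eighty.

Using reads instead requires that they track cells able to form colonies. Ordinarily I would worry about PCR bias, differences in plasmid copy number and DNA from dead cells, but your calibration against colony counts addresses that, so I see no reason to add a correction. Nor do you need to adjust for false discoveries. You are asking whether a colony carries a listed sequence, and it does so whether or not that sequence deserved its place.

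The five-read filter is more likely to mislead you. It decides which sequences get tested, but the cells carrying rarer ones are still in the tube. Summing the filtered table would drop them from the denominator and inflate the probability, perhaps considerably if there is a long tail. The same goes for any cells in the library with empty plasmids or early stop codons, since those make colonies too.

Giving every distinct sequence a row also treats each one as a real clone. Across 150 bases, some reads from an abundant riser will contain errors and end up in other rows. Unrelated random peptides of this length should almost never be near matches, so these are easy to recognise. Assign likely errors to their parent, consistently with how you counted for the calibration.

So, for each induced culture at passage four, put the summed reads of all listed risers in the numerator, and all quality-passing reads from that culture, before the five-read filter, in the denominator. Leave out the separate control cultures. Quote the fraction for the culture the students will plate, or, if you pool the five, weight their fractions by the viable cells each contributes. I am confident that is the right quantity, and I expect it to carry over to the class provided the clones survive freezing similarly and are plated without inducer.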